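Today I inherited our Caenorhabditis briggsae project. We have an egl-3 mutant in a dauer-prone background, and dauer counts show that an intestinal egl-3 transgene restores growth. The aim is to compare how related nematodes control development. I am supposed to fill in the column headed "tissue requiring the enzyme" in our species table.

Writing "intestine" now would mistake a workable source for a necessary one. In C. elegans, convertases sometimes rescue from tissues without detectable substrate, possibly by secretion, and gut can do at least as well as neurons. Yet support is narrow, and labs get different answers for unknown reasons. Some phenotypes are rescued only from particular neurons.

I must test this species directly. I'll compare gut, neuronal and muscle lines with their non-transgenic siblings, then remove the endogenous enzyme tissue by tissue. Removal, supported by single-copy rescue, will determine my entry.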